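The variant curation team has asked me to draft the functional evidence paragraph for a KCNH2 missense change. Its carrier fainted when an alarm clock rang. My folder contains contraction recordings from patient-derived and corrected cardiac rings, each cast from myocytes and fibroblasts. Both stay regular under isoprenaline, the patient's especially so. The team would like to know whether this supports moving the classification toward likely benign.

Before I count this as benign evidence, I have to ask whether the assay could have reproduced a startle. That involves sympathetic nerves, which a KCNH2 variant can render overexcitable. These rings have none. A calmer rhythm in isoprenaline is compatible with a disordered one when variant neurons fire.

For now I'll write, "Neuron-free rings remained regular under beta-adrenergic stimulation; sympathetic triggering has not been excluded."

Then I'll request patient-derived sympathetic organoids, fused at day 40 to four-week patient and corrected rings and cultured for six weeks. Fully corrected tissues will provide the reference and show whether coupling works. After baseline, we'll give 100 nM atropine to remove cholinergic interference and 30 µM nicotine to drive the neurons. My endpoint is the change in interbeat standard deviation within the first 30 seconds, backed by visible extra beats. If patient neurons upset corrected muscle, that implicates the nerves, even if propranolol fails to protect it.

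Too few variants have been examined for this to be a validated classification assay, so I'll weigh either outcome alongside channel recordings and family data.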